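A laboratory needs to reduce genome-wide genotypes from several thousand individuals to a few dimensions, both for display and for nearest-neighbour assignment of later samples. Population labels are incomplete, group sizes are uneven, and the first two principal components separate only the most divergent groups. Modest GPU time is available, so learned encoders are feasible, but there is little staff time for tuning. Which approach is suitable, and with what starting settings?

Use PCA with more components, since finer structure usually lies beyond the first two. Filter at 95% call rate and 1% minor allele frequency, prune at r² of 0.2, and fit on unrelated individuals, capping large groups at about 200.

Start with 30 components and project later samples with shrinkage correction, available in bigsnpr. Assign by five distance-weighted labelled neighbours, leaving distant samples unassigned. Compare 10, 20, 30 and 50 components by cross-validated recall averaged across populations.

For display only, run UMAP on those components with 30 neighbours and a minimum distance of 0.3.

A contrastive encoder is worth its tuning only if important groups remain confused or later samples have heavy missingness. In that case, try 32 dimensions. Randomly change genotypes by one allele and then mask, drawing each rate from 0 to 99% per view, since masking alone tends to generalise worse. These settings may not suit subtle structure, so check held-out recall against PCA.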